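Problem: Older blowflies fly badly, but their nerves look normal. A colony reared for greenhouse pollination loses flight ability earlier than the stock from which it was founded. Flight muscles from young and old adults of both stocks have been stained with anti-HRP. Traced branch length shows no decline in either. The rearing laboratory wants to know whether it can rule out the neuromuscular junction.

Possible cause: Synapses may be deteriorating on branches that remain in place. Anti-HRP reveals neuronal membrane, so steady or increasing length cannot clear the junction.

Remedy: Add a presynaptic and a postsynaptic label, such as Synapsin and Pak, after confirming that the antibodies stain junctions in young blowflies. Sample an identical region and depth of one fiber. Outline boutons from HRP only, so that those stripped of markers are still counted. Fix positivity thresholds on young flies of the founding stock, and compute 100 × positive boutons / total boutons for each label. Use a stock-by-age interaction to ask whether the colony declines faster. Keep length and raw bouton counts as secondary measures.

Interpretation: Greater marker loss in the colony suggests poor synaptic maintenance, even if its arbors have grown. Compare it with flight at both ages, since staining does not demonstrate loss of function.

Limits: This pattern is drawn from limited work in Drosophila, where the direction of length change varies between lines. Try a small batch of young and old blowflies before committing the colony.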